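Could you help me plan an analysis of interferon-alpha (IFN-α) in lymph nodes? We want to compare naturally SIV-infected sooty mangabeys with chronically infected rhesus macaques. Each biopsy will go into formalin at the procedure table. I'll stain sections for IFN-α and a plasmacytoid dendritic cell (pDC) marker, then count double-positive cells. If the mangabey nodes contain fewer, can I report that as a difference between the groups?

Yes, provided the usual staining controls hold. Weak mangabey staining needs extra scrutiny when living blood cells are stimulated in culture. There, anecdotal experience suggests that waiting hours to stimulate, or adding brefeldin A late, can reduce the signal. Your tissue is fixed as it is collected, so it has neither a wait for stimulation nor a secretion block to schedule.

Use a standard histology plan.

1. Keep tissue thickness, fixation time and antigen retrieval consistent.
2. Confirm that both antibodies work in each species, using known positive material and negative controls.
3. Stain the two groups together, and image them with identical settings.
4. Have someone unaware of the species count comparable regions in several sections per node.
5. Calculate double-positive cells per square millimeter and as a fraction of all pDCs, since pDC abundance may differ.
6. Compare the groups with each animal as one observation.

Go ahead with the biopsies as planned. If mangabey counts are lower, report fewer IFN-α-positive pDCs in those nodes at the time of sampling.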